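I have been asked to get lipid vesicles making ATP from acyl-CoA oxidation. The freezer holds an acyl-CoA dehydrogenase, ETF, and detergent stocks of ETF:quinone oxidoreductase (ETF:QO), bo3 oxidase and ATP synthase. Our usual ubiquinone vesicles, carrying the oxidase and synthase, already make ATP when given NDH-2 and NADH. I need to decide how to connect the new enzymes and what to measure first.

An ATP signal needs both electron flow and a membrane that holds protons. ETF:QO will bind our finished vesicles and deliver electrons, but added that way it can impair ATP synthesis from about 0.5 µM upward. Proton leak is the likely reason, though whether detergent or protein insertion causes it is unsettled. Our success with NDH-2 is no reassurance, since that enzyme can be tolerated at 1 µM in the same detergent.

So I will put ETF:QO in before the detergent comes out. I will treat 4 mg of liposomes with 0.5% cholate, then add 200 µg ATP synthase, 35 µg bo3 oxidase and 120 µg ETF:QO, in that order. After 15 minutes at 4 °C, I will desalt, pellet and resuspend them.

My first measurement will be NADH-driven ATP from vesicles built with and without ETF:QO, which should match. Next I will supply ETF, dehydrogenase and 5 mM acyl-CoA and look for oxygen uptake. That only establishes electron transfer, so my answer will be the ATP that gramicidin abolishes.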